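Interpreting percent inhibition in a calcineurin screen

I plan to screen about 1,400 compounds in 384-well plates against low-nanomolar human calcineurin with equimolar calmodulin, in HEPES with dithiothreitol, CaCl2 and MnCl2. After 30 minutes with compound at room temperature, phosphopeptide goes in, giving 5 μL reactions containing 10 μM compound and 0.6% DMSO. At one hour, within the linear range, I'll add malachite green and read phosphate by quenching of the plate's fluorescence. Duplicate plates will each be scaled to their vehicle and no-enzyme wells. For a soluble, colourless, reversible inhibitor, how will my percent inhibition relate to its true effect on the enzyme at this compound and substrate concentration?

Percent inhibition is a comparison with the vehicle wells on the same plate, so what matters is whether anything other than the compound's action separates a test well from those controls.

DMSO could affect calcineurin, but 0.6% is a low concentration for an enzyme assay, and the vehicle wells contain it too. Even if it removed a tenth of the activity, a compound that halved the remainder would leave 45 units against the vehicle's 90, which still reads as 50% inhibition. To distort the result, the solvent would have to nearly erase the assay window or substantially change compound binding, and neither is likely at this level.

The no-enzyme wells account for background phosphate and plate fluorescence. A soluble, colourless compound should add little quenching or scatter of its own. The 30-minute preincubation gives an ordinary reversible inhibitor time to bind, and 10 μM compound is roughly a thousandfold or more above the enzyme concentration, so binding will not deplete it. With the assay in its linear range, the signal change from the no-enzyme wells tracks reaction rate.

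Your percent inhibition should therefore match the compound's true effect at this compound and substrate concentration, within well-to-well noise. A compound that halves the rate will read about 50%, and averaging the duplicate plates will tighten that estimate.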